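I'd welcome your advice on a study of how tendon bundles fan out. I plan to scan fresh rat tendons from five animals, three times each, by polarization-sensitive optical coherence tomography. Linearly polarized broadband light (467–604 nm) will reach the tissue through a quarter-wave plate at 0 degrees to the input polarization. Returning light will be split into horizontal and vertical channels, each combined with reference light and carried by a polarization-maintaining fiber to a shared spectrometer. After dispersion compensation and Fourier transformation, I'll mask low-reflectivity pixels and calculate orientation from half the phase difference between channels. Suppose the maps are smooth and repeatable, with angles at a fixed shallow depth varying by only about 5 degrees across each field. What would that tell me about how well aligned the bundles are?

Half the phase difference gives the axis orientation when the tissue is illuminated with circular light, so the polarization needs following from the source. A quarter-wave plate at 0° receives light along one of its own axes and leaves it linear. Circular illumination requires 45°.

Take the input as horizontal, with bundles at angle θ and round-trip retardance δ. The returning horizontal field is proportional to cos(δ/2) + i sin(δ/2) cos 2θ, and the vertical field to i sin(δ/2) sin 2θ. The return through the plate adds only a fixed phase between them. Much of the orientation information therefore ends up in the vertical amplitude, which the calculation discards. Bundles parallel or perpendicular to the input give almost no vertical signal, and a total-reflectivity mask need not remove those pixels.

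The separate fibers then add their own phase difference. A stable offset shifts all angles equally and leaves their spread intact, while appreciable drift would tend to spoil smoothness and repeatability. The fibers are therefore an unlikely explanation for the narrow range.

After transformation, the calculated angle is, apart from sign, an offset and 90° jumps, ½ arctan[tan(δ/2) cos 2θ]. Its sensitivity to orientation depends on retardance and mounting angle. For an illustrative δ of 30°, bundles fanning from 25° to 65° would span only about 10°, and bundles from 5° to 35° about 5°. Tendon accumulates retardance quickly, so sensitivity also changes sharply with depth. Such maps can be perfectly smooth and repeatable.

The 5° variation would therefore not show that the bundles are well aligned, since substantial fanning could give the same result. The plate should be set at 45°, with circular polarization checked at the sample across the band. Before the study, rotating a retarder or tendon through known angles should confirm that the measured orientation follows one for one.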